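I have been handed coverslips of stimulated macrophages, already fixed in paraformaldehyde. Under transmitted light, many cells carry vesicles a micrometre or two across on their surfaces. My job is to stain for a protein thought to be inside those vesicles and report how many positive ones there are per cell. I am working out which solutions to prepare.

Large vesicles stay fragile after fixation, and just 0.01% SDS with 0.004% Triton X-100 can detach them while the cells stay put. That rules out my usual 0.1% Triton. I will permeabilize in PBS containing 0.0015% SDS and 0.0006% Triton for 8 minutes at room temperature, wash once gently, and keep later solutions detergent-free. I may still lose about half, so I will report my counts as lower bounds. The recipe has little testing behind it, so I will check retention by counting under transmitted light before and after staining.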